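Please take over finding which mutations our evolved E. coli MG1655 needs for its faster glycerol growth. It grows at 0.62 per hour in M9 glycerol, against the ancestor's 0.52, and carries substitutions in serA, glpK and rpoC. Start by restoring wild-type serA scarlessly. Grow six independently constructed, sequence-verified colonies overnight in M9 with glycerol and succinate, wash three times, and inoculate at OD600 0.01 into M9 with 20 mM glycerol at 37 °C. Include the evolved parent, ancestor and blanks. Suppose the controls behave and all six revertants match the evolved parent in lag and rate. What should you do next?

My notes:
Before I treat a match as an answer, I need to know whether this assay could hide a serA contribution. The two rates correspond to doubling times of about 67 and 80 minutes, and starting at OD600 0.01 gives several doublings over which to separate them. If the controls resolve that gap and six revertants sit with the evolved parent, I could be missing a sliver of the gain, but hardly a substantial share.

The succinate in the overnight cultures could flatter the revertants if it came along with them. Three washes and dilution leave a negligible amount beside 20 mM glycerol, though, and internal reserves cannot sustain repeated doublings. Any memory of the preculture should show mainly in the lag, and the ancestor still grows more slowly in the same experiment.

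Could the revertants have picked up a compensating mutation? SerA catalyses the first committed step of serine synthesis, so minimal medium would select hard against a defective allele. But I am restoring the functional enzyme to a prototroph whose ancestor already grows well on glycerol. There is little pressure for a suppressor, and six independent constructions would be very unlikely to acquire changes that all reproduce the parent's lag and rate. Sequencing their genomes would buy me almost nothing.

That leaves epistasis. The serA substitution might have helped early on and become redundant once rpoC changed. This limits what I can say about its history, but my job is to find what the strain needs now. The remaining candidates also make physiological sense, since glycerol kinase controls entry into glycerol metabolism and an altered RNA polymerase can redistribute expression towards growth.

I am confident enough to record the serA substitution as dispensable in this background and medium. Next I will restore wild-type glpK and rpoC in the evolved parent, singly and together, and run the same growth assay to see how much of the advantage goes with each.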